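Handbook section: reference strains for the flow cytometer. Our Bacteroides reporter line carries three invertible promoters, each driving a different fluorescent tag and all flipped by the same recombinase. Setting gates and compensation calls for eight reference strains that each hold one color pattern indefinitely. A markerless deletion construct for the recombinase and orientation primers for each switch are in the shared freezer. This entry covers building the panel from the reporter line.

Most people would delete the recombinase and search the resulting colonies for all eight patterns. However, deletion preserves existing orientations, which may be very lopsided, and descendants of one integrant can all be identical. Let one deletant switch again temporarily instead.

1. Confirm one markerless deletant. Its pattern is unimportant because it will be reshuffled.
2. Put the intact recombinase gene and a working promoter on a replicating E. coli–Bacteroides shuttle plasmid. An integrating vector would be hard to lose later.
3. Transfer it into the deletant and maintain selection. This is the decisive step, since plasmid-borne enzyme can remove the natural skew and make rare patterns accessible.
4. Compare orientation PCRs with the deletant and wild type. Extend growth or adjust expression until every switch shows plenty of both orientations, because curing only captures what is present.
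5. Passage several separate cultures without antibiotic, plate, and patch for sensitivity. Losing the plasmid stops switching. Keep passaging if sensitive colonies are scarce.
6. Type all three switches in cured clones. For a 95% chance of finding a pattern of frequency p, examine n = ln(0.05)/ln(1 − p), or about 60 at 5%. Estimate p from qPCR or your first batch.
7. Restreak and bank several independent isolates per pattern, so that one odd clone cannot mislead you.
8. Verify by PCR that plasmid and gene are absent and that orientations survive passage. A second recombinase acting on these sites would defeat the lock.
9. Sequence the switches, since extra inverted repeats may lower transcription. Measure every locus's transcript in every strain, since one locus can affect another.
10. Check settling before trusting optical density, because some patterns may clump.

The approach rests on endpoint PCR with one enzyme in one species, so expect unequal frequencies and calibrate curing times yourself. Use allelic exchange if a pattern never appears or the plasmid persists. Independent deletions may suffice if the starting orientations are balanced.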